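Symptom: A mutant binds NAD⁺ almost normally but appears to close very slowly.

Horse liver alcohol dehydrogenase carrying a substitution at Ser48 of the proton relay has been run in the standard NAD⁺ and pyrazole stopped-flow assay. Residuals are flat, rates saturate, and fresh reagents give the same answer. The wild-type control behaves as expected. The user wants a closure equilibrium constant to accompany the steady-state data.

Likely cause: The assay may be timing pyrazole's reaction inside the closed enzyme. Proton loss and adduct formation follow binding, and a relay defect can make them rate-limiting without spoiling the exponentials. Adding more pyrazole will not help, because these events are first-order. Assigning their rate to closure can distort the equilibrium constant by orders of magnitude.

Remedy: Find out whether the slowness survives a change of trap.

1. Prepare trifluoroethanol, which ionizes but forms no adduct, and caprate, which is an anion already. Keep pyrazole as the reference.

2. Set the detector for tryptophan quenching at 320–340 nm, with excitation at 295 nm.

3. Push enzyme against premixed cofactor and trap. Begin around 2 µM sites, covering 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Run concentration series for the other traps, and duplicate everything with wild type.

4. Fit each series to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is trap. Leave out the K_ia term if the data cannot define it. A hyperbola suffices when rates are independent of L.

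5. Judge k_lim and k_lim/K_A against wild type, trap by trap. Closure constants cannot depend on a ligand that binds afterward, so a collapse with pyrazole alone points to its chemistry. If the traps give the same answer, keep the standard assay.

6. Confirm the diagnosis using 10 µM phenol red at 559 nm, under nitrogen in nearly unbuffered sodium sulfate. Look for proton release that keeps pace with the slow phase and accelerates as pH rises.

7. Fit the fastest trap's complete traces simultaneously by numerical integration, giving every enzyme species its own fluorescence factor. Divide the closing constant by the reopening constant, and check the implied dissociation constants against your steady-state data.

Limits: Experience with this remedy is sparse. The binding order is assumed, and the best trap may still restrict the rate, so state the model with the result.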